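Dear student,

Would you trust an antibody that binds its purified target tightly? Some small antibodies against the blood protein C1r do just that, yet find almost nothing in serum, which is full of it. There C1r sits in a calcium-dependent complex that probably hides their sites, and taking away the calcium lets them detect it. What a molecule is bound to can decide whether we see it.

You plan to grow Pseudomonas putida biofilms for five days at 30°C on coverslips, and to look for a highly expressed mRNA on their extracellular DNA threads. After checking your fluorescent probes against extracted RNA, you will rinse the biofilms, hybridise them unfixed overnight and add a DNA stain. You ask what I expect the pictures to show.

You will be validating on a naked target and then searching for one held in a complex. Partners can take up the surface that a probe recognises, and the signal then understates the amount. For C1r read your transcript, and for its partners read the DNA. I suspect that you will see crisp threads with little probe on them, even if they carry plenty of RNA. That is what happens in Pseudomonas aeruginosa, though I can't promise it for your species.

The serum assay can afford to dismantle its complex, but you need yours standing. In P. aeruginosa, a partial digestion with 0.05–0.1 mg/mL DNase I uncovers the RNA and leaves the threads visible. So, before hybridising, try 0, 0.02, 0.05 and 0.1 mg/mL of RNase-free enzyme for 30 minutes at 37°C, with a scrambled probe at each dose. If I am right, only the true probe should brighten. Settle on the smallest dose that labels the threads clearly without breaking them up.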